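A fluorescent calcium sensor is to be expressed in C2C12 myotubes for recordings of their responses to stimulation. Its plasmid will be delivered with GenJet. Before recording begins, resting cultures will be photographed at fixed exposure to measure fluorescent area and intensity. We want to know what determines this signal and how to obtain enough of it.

Myotube fluorescence requires both DNA uptake and fusion, so losing either loses the signal. Mature myotubes transfect poorly, so delivery must come first. The manufacturer's suspension procedure impairs subsequent fusion, so the cells should remain attached. Fusion requires neighbors, so use myoblasts at about 95% confluence. Complexes must reach the whole layer with little dilution, so apply them in just enough serum-free medium to cover it. Restore growth medium after 20 minutes and start differentiation about 3.5 hours later. That interval is merely workable, so verify fusion and brightness with your sensor.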